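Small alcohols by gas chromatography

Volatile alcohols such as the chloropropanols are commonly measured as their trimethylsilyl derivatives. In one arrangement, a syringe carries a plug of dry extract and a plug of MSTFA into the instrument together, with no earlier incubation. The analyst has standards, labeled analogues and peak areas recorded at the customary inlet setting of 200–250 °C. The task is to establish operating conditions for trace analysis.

The inlet must retain the reagent long enough for it to react. MSTFA boils near 130 °C, so customary settings probably drive it out prematurely, while very low settings impair reaction and transfer. For chloropropanols, begin near 100 °C with 60 seconds splitless.

Test settings on either side, about four times each. Divide each peak area by that of an equal injected amount of standard, previously heated with an equal volume of MSTFA in a sealed vial at 70 °C for 60 minutes. Select the setting with the best apparent yield and precision for the limiting analyte. Ratios to labeled analogues conceal the effect and cannot guide this choice.

Yields will probably remain below half. A programmed inlet, rising from 60 to 250 °C at 2 °C/s with 120 seconds splitless, can lift them to about half or considerably more, depending on the analyte. Correct for the remainder by adding labeled analogues before extraction and injecting calibrants identically.

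Experience differs between laboratories, so confirm the optimum for your own liner and compounds.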